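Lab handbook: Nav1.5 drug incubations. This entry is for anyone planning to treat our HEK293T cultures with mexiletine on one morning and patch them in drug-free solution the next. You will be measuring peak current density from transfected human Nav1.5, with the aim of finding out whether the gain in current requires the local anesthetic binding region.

1. Include Y1767A, because it loses the gain. F1760A, the usual acute-block mutant, still gains current and alone would hide this dependence.
2. Divide every transfection between drug and vehicle, because expression varies.
3. Confirm that wild type responds, since mutants are otherwise uninterpretable. If it fails, change the preparation or dose.
4. Test the construct-by-treatment interaction, nesting cells within transfections, because separate tests cannot show that responses differ.
5. Do not claim binding, because folding, trafficking or gating changes could also remove the gain. Record a reduced response as "depends on Y1767."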